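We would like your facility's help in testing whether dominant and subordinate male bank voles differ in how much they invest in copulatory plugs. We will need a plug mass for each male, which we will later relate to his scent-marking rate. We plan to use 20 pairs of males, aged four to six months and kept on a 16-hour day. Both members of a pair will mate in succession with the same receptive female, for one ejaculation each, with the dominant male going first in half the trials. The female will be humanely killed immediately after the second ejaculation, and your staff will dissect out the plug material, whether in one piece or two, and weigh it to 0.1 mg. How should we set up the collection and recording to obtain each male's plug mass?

Weighing is straightforward, but we need to know whose plug is on the balance. The first male mates with an empty tract, and his plug then faces a rival's intromissions. The second meets an existing plug, and his own is collected undisturbed.

Could we assign two pieces by position, taking the deeper as the first male's? That requires his plug to stay intact and in place. Male rodents commonly dislodge earlier plugs during the intromissions preceding ejaculation, so there is a substantial risk that it will be partly or wholly gone. Two pieces could be one broken plug, while one piece could be the second male's alone or a fusion of both. Killing the female immediately prevents only later losses.

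Alternating the order balances these effects across ranks, but cannot recover individual masses to relate to scent marking. If dominant males remove plugs more effectively, leftover material could even masquerade as greater investment by subordinates. Genotyping won't rescue us, because sperm can mix and most plug mass is glandular protein. Nor can we rely on fragments from the cage floor, which may be dried, chewed or missing.

We should therefore change the mating design and give each male his own unmated, receptive female. That means 20 × 2 = 40 females, matched within pairs for age and mass and allocated at random. Each is killed immediately after one ejaculation. A dissector blind to rank then recovers all plug material, removes adhering tissue, blots it consistently and weighs it promptly to 0.1 mg. We'll record male, pair and female identities, body masses, intromission count, number of pieces and time to weighing, and include pair in the analysis. Our one precaution is to give all males the same sexual rest, about a week, since recent ejaculation can reduce plug size.

How often a first plug would have been lost is uncertain, but with separate females we can confidently attribute every mass to one male.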